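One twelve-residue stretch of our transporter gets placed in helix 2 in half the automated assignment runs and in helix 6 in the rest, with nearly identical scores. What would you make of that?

Most likely the fragment is correctly linked but fits two similar helical sequences, so treat it as unassigned for now.

1. Check its weakest link, since two shorter pieces may have been wrongly joined.

2. Find where the two sequences differ and inspect the CA and CB shifts there. One clear Gly, Ala, Ser or Thr can settle it.

3. Force each placement in turn and see what fills the other helix. The wrong one may displace good assignments.

4. Look for links from either end into securely assigned residues, using an amide-to-amide or 4D spectrum if needed.

If it's still tied, selectively label a residue type found in only one candidate, or make a conservative point mutation in one and see whether the corresponding peak disappears.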